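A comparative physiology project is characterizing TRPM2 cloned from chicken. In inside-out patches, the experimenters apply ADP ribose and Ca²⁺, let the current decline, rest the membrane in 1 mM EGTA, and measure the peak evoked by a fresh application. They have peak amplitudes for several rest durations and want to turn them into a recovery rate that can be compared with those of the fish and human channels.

Suppose inactivated channels exchange Ca²⁺ with apparent dissociation constant K and recover, at rate k₀, only when unbound. The unbound fraction is K/(K + [Ca²⁺]), so

recovery rate ≈ k₀/(1 + [Ca²⁺]/K).

If Ca²⁺ shifts the equilibrium toward inactivation by some factor, detailed balance makes inactivated-state binding tighter by that factor. Thus K can lie far below activating concentrations. At the roughly 1 nM left by EGTA, zebrafish TRPM2 recovers, whereas human TRPM2 appears trapped. An EGTA rate may therefore reflect occupancy more than k₀.

Mass action gives the remedy:

free Ca²⁺ ≈ chelator's apparent dissociation constant × total Ca²⁺ / unbound chelator.

A tighter, more concentrated chelator, 10 mM CDTA at pH 7.1, gives calculated low picomolar levels, where human channels partly recover. Exclude Mg²⁺, which reduces unbound chelator, and ADP ribose, which stabilizes the bound state.

If chicken channels already recover in EGTA, CDTA is unnecessary. Otherwise, apply equal EGTA and CDTA washes to one patch, probe with sparse 1–2 s pulses, and fit normalized peaks against cumulative wash time. Report the time constant, plateau and buffer. This check matters because the human evidence is qualitative and may not transfer.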